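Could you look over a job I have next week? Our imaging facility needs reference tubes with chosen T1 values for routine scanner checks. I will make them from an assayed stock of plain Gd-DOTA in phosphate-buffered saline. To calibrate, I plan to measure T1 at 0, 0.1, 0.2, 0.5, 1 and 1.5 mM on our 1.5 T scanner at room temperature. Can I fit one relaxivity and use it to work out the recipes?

Yes, you can. One fitted relaxivity becomes misleading when r1 shifts over the dilution range. That can happen with a short peptide bearing a single Gd chelate, whose r1 may double between tens of micromolar and a couple of millimolar, in all likelihood because the peptide molecules cluster. Such probes need r1 worked out at each concentration.

Your tubes hold only Gd-DOTA in buffer, at no more than 1.5 mM. There is no peptide attached, and the relaxation rate is linear in concentration throughout that range.

Let the tubes reach the temperature of the scanner room, record it, and measure T1. Convert the readings to rates in s⁻¹ and fit 1/T1 = 1/T1(buffer) + r1 × c, with c in mM. The intercept should agree with your buffer tube. For each reference tube, the concentration you need is then c = [1/T1(target) − 1/T1(buffer)]/r1.

Choose targets within your calibrated range, record the slope as r1 at 1.5 T and your measured temperature, and use that one value for all the recipes.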